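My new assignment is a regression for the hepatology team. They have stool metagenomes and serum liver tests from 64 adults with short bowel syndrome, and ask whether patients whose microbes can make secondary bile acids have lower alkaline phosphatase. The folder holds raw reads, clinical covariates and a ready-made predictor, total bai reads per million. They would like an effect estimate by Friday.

Before fitting anything, I have to rebuild that predictor. In these patients, baiA, baiB, baiCD, baiF and baiH can all appear with almost no secondary bile acids, probably through homologs in other bacteria. Their sum could hide a real association or create one that reflects overgrowth.

I'll realign against Bai proteins from Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25, with homolog decoys, starting at 80% identity over 30 residues and two independent fragments per gene. Narrow references would put carriers in my comparison group, while looser matching could count stray baiE-like genes.

After reviewing each gene separately, I'll code baiE with baiG or baiI as positive, and absence of all three as negative. The remainder get an alignment review and then follow baiE, because producers need not have either supporting gene.

Then I'll fit the model, repeating it without uncertain calls and shallow negatives. Since this classification lacks independent validation, I'll mark Friday's estimate provisional until fecal bile acids from a subset confirm the grouping.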